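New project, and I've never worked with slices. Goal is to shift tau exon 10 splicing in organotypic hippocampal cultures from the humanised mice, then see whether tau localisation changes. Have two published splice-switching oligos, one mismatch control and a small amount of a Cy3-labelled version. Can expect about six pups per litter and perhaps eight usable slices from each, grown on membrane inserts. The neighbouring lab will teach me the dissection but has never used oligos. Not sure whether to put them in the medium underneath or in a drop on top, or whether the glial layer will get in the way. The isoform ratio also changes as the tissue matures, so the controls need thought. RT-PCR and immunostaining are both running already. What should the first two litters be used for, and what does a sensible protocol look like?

Use the first litter to establish slice health, baseline splicing and delivery, and the second to compare the oligos. Leave localisation for the third.

Cut 350 µm slices from P6 to P8 pups and grow three or four per insert over 1 ml of medium, changed three times weekly. Each insert shares one treatment, so you have about twelve per litter. Spread each pup across conditions and treat pups as your replicates.

From litter one, collect untreated slices at days 0, 7, 14 and 21 for RT-PCR. Young tissue makes mostly 3R tau, so an exon-skipping oligo may need older cultures with enough 4R to lose. With the remaining slices, compare 1 µM oligo underneath against the same plus a few microlitres on each slice, spiking in 10% Cy3 oligo. Try both at days 1 and 7, since the glial layer builds over the first week and can hinder entry. Fix after 72 hours and look for signal in NeuN-positive cells at depth. My bet is early dosing by both routes, keeping the drop small so that slices aren't submerged.

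For litter two, use the best route to test both oligos at 1 and 5 µM, alongside 5 µM mismatch and vehicle. That gives two inserts per condition. Replenish at each feed and harvest after 10 to 14 days, always with controls of the same age. Measure exon 10 inclusion with human-specific flanking primers, check total tau, and assess damage with propidium iodide on spare slices. These doses assume phosphorothioate oligos, as morpholinos will probably need a delivery aid. If splicing barely moves, try 10 µM for longer, starting at plating.

For localisation, allow two to three weeks of treatment because tau turns over slowly, then stain for human tau, MAP2 and an axonal marker, and score blind. Check whether your line retains mouse tau, which would confound pan-tau and isoform antibodies.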